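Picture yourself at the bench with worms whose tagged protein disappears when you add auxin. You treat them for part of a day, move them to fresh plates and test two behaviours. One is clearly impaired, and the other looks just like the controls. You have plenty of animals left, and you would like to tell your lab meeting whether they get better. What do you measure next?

Behaviour can trail protein loss by many hours, with a different delay for each behaviour and life stage. And fresh plates don't instantly put the protein back. So your healthy-looking behaviour may collapse tomorrow, just as the impaired one recovers, and you'd miss it by following only today's defect.

Keep some worms of the same stage on auxin, and find when each behaviour fails over roughly 24 hours. Measure how long protein stays low after your pulse. Does that stretch past either onset? Then be ready for decline. Test both behaviours at removal and on the next two days, always against age-matched controls.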